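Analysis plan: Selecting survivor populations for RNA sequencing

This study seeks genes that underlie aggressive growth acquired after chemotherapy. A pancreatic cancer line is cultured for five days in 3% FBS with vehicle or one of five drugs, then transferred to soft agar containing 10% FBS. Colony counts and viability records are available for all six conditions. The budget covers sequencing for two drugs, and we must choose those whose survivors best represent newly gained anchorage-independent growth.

Selection will wait until the parental baseline is established. Reduced serum before harvest can nearly eliminate colonies despite full serum in the agar. Ranking against 3% vehicle alone could therefore direct sequencing toward drugs that merely preserve an ability the line already has.

Because support for this effect comes from a single line, we will first compare untreated cells after five days in 3% or 10% FBS. If colony formation does not depend on preculture, the existing matched comparisons will determine the ranking.

Otherwise, vehicle and all drugs will be repeated at both concentrations, assigned from seeding. Arms will be harvested identically into 10% FBS, plated in triplicate at equal viable numbers, and scored on day 14. Full-serum vehicle wells must grow for a run to be interpreted.

Efficiency will equal colonies divided by viable cells plated. Each drug's effect will be its efficiency minus that of vehicle at the same serum level.

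Drugs with increases at both levels will receive priority and will be sequenced with serum-matched controls. Any that exceed only 3% vehicle will be reported as increasing growth under that condition, and will not be used to define a signature of acquired anchorage independence.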